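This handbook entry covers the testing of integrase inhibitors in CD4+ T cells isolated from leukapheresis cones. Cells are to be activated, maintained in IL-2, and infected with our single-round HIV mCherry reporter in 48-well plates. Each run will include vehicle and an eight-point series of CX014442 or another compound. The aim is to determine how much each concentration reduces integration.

1. **Seed replicate wells for harvests on both day 3 and day 7.** A single late harvest lets unintegrated DNA clear, but untreated cultures also lose much of their integrated signal during the wait. Copies stay stable with CX014442 above its IC50, so the drug looks weaker on day 7. Cells that express the reporter are probably outgrown, although early signal from unintegrated DNA, together with integration after drug washout, could also explain the pattern.

2. **Measure both harvests by nested Alu-LTR qPCR.** Do not substitute imaging, which also counts unintegrated DNA and can give day 7 counts that rise with dose.

3. **Run uninfected cells and a control without Alu primers.** These estimate background, including the contribution of unintegrated DNA. Subtract it from each sample.

4. **Normalize to CCR5.** This single-copy gene corrects for the number of cells in the reaction.

5. **Plot each day as a percentage of its own vehicle control.** Separate curves show whether apparent potency changes with time.

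6. **Divide day 7 copies by day 3 copies for vehicle and every dose.** Include the highest dose, whatever the compound. Even with raltegravir, copies fall at most doses but remain fairly stable at a high one.

7. **Compare the ratios across replicates.** If they differ with dose, do not read late counts as initial integration. This result shows that timing matters and leaves the cause unidentified. If they are similar and signals exceed background, day 7 is equally usable, because normalizing to vehicle cancels a shared loss. Signals near background leave the comparison undecided.

8. **Report both curves, and quote potency from day 3.** The two days have not been compared for accuracy, so this is the lab's working convention. Enter the corrected day 3 values as integration and the day 7 values as copies remaining.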